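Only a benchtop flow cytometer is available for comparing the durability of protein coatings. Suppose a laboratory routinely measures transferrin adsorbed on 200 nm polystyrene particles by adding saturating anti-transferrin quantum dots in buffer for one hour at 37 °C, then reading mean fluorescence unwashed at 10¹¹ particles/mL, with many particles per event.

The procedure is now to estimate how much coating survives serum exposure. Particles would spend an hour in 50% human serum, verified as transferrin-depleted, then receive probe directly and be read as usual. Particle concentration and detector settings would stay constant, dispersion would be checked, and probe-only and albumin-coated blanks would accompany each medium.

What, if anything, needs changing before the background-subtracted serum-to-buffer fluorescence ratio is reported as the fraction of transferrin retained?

Let's see what serum changes. Its own transferrin would compete for probe, but you've verified depletion. Aggregation would alter the signal per event, but you're checking dispersion, and the matched blanks address serum fluorescence and nonspecific binding. Having many particles per event makes concentration matter, and that is fixed too.

Now, why does fluorescence track the amount of transferrin in buffer? Transferrin is the only protein on the surface, so a reasonably consistent share of it is within the probe's reach. After an hour in 50% serum, that need not hold. Other proteins can fill gaps and settle over the coating, and an antibody on a quantum dot is bulky enough to be blocked by them. A particle could keep all its transferrin, have half its epitopes covered, and appear to have lost half its coating.

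Would anything planned catch that? The albumin blank has no transferrin to hide. Saturating probe fills only the sites it can reach, and washing wouldn't reliably remove a tightly bound overlayer. Any transferrin that does detach also stays in the tube, where it can bind probe. We don't know how much masking will occur, but loss and masking can give the same ratio, and durability depends on telling them apart.

So we need a signal that doesn't require access to the surface, which your cytometer can still provide. I'd coat the particles with transferrin covalently labelled with a bright dye, expose them to serum or buffer, then wash away released protein and read both in the same buffer. Keep the labelling sparse, to limit self-quenching and changes in adsorption, and match particle concentrations after washing, since unequal recovery would mimic coating loss. Report that background-subtracted ratio, in place of the quantum dot ratio, as the fraction retained.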